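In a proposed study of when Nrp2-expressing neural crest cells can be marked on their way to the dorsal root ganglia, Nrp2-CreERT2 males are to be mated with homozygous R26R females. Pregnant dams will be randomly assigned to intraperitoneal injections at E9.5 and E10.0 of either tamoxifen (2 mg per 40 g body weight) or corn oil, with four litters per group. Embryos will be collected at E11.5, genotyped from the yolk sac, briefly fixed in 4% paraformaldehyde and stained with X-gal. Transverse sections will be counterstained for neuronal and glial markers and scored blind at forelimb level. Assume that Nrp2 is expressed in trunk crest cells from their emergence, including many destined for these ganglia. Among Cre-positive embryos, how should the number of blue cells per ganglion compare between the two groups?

Tamoxifen-treated embryos should have many more blue cells per ganglion than the corn oil controls, which should have none or only an occasional one.

CreERT2 is held in the cytoplasm until tamoxifen's active metabolites allow it to enter the nucleus. It then removes the stop cassette from R26R, switching on lacZ permanently in that cell and its descendants. Since the mothers are homozygous, every Cre-positive embryo carries a reporter allele.

The main question is timing, because crest cells at forelimb level have already begun migrating by E9.5, and tamoxifen takes several hours to act. The experiment would fail if the cells had all switched off Nrp2 and lost their Cre protein by then. However, crest cells emerge and migrate over an extended period, and the two doses give a recombination window from roughly E9.75 to E11, overlapping continued migration and ganglion formation. Cells need not be caught as they leave the neural tube to be marked. Collection at E11.5 then allows enough time for β-galactosidase to accumulate in most recombined cells.

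Any tamoxifen-independent recombination is usually slight and would occur in both groups, so it should not obscure the difference. Labelling will be mosaic, since induction is incomplete and not every ganglion precursor need express Nrp2. The exact count cannot be predicted, but the treated litters should show a clear excess, with blue cells likely among both neurons and glial precursors.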